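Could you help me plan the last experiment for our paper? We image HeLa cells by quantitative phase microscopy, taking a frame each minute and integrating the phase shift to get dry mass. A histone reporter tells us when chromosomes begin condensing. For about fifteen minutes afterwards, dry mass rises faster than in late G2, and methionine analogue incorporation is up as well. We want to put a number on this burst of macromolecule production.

Dry mass includes small solutes, so those entering during mitotic swelling could create your burst, even alongside increased translation. Image again with vehicle or EIPA, initially 10 µM from three hours before mitosis onward. This control is established only thinly, in suspension cells, so confirm that your cells stop swelling and grow normally in G2. Repeat the incorporation assay in both arms. If it is unchanged, use the EIPA mitotic-to-G2 rate ratio as your better biosynthesis estimate, and report vehicle minus EIPA as swelling-associated. If incorporation falls, you cannot apportion the burst.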